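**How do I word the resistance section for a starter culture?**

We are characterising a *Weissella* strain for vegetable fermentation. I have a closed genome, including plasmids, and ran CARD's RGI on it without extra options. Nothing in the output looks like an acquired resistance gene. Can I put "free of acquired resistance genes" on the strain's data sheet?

**Best answer:** That statement could clear a strain that carries an intact resistance gene. Your run shows only Perfect and Strict hits. Strict depends on a bitscore threshold set for each gene, and some thresholds leave so little room that a few substitutions send a real gene into the unreported Loose category. Closing the genome does nothing to prevent this.

Repeat the search with `--include_loose`. Expect plenty of distant matches. Among protein homolog hits, whatever their label, shortlist those with at least 80% identity, 80–120% of reference length and an alignment across most of the reference. These are starting values that have not been validated, so also inspect borderline matches and any `Best_Hit_Bitscore` just under `Pass_Bitscore`. Don't rely on `--include_nudge`, which ignores length.

Get a second opinion from ResFinder, allowing imperfect matches, and align the gene yourself wherever the tools differ. Compare with MICs if you have them. If nothing survives, write "acquired resistance genes were not detected", followed by your software versions, database versions and thresholds.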